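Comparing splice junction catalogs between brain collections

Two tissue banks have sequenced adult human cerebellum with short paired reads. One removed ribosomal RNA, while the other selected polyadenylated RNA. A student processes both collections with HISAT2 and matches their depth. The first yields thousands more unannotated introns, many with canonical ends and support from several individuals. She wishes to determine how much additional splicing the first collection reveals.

A split alignment does not establish that RNA was spliced. Polymorphism, editing or sequencing error can make a continuous repeat read fit better across two nearby copies. Ribosomal depletion retains intronic repeats, so in brain it can raise the affected share of spliced alignments roughly five- to eightfold. The error recurs wherever the same repeats are transcribed, defeating replication filters.

Before counting, apply EASTR, which aligns 100-base windows centered on each junction's splice sites. Junctions without similarity are kept. For the others, it maps each matching segment's central 30 bases and a hybrid of 15 exonic bases per side.

Similarity extending at least seven bases on both sides of both sites, offset by under 14, is flagged if both segments map repeatedly or the hybrid maps contiguously. Other matches need roughly ten hits for both segments, and likely duplicated exons are spared.

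The student should remove flagged alignments, report each bank's flagged fraction and recount distinct junctions, since alignment percentages do not reveal how many junctions are false. Any remaining excess is a candidate for validation.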